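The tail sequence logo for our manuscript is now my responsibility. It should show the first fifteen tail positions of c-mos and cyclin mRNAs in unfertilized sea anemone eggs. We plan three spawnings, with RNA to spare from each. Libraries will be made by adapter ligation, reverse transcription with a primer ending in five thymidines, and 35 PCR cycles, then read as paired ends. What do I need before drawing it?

I should confirm the composition by a different library method before presenting any logo as biology. Amplicons of these transcripts give U and A about equal shares of the first tail position. Ribodepleted RNA-seq gives around tenfold less U, and direct RNA sequencing shows no enrichment at either end. An amplicon-only logo would in all likelihood draw that U too tall.

First, I will split the RNA from each spawning and use one portion for ribodepleted RNA-seq, without adapter-anchored, gene-specific PCR. This matters most. Three amplicon replicates all go through one workflow, and Sanger clones, although they show less U, share its ligation and RT-PCR. If there is enough RNA, I will add direct RNA sequencing.

Second, I will merge the amplicon pairs, take the bases between UTR and adapter, and check the junction against the genome. The U fraction at each position is the U count divided by the number of tails reaching it. Our primer selects A-ended molecules, so I will not estimate how many tails end in U.

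Third, I will repeat the calculation on RNA-seq reads spanning each junction. A few dozen per transcript are enough to distinguish nearly half from a few percent.

Fourth, I will compare whether non-A bases occur, how often and where, one transcript at a time. RNA-seq and direct sequencing can themselves be far apart on frequency, so neither serves as the answer key.

Alongside this, I will spike an aliquot with synthetic RNA carrying each UTR end and a pure A tail, marked so that I can identify its reads. Junction U near the egg level would show that the workflow can account for the signal. A clean spike would still leave me needing the independent libraries.

I will draw one logo per method, discuss only their shared features, and describe any unconfirmed first-position U in the legend as an unresolved amplicon observation.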